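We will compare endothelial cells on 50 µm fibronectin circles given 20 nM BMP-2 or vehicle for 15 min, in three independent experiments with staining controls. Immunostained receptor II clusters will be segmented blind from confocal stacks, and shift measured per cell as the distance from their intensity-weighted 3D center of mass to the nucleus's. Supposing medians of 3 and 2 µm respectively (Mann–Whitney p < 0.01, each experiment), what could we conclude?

We would conclude that 15 minutes of BMP-2 reproducibly increases the offset between the receptor II cluster signal and the nucleus, by about 1 µm at the median. The clustered signal would be less evenly balanced around the nucleus than in vehicle-treated cells.

The circles standardize cell shape and spread area, blind segmentation limits scoring bias, and any fixed registration error between channels is shared by both groups. A centroid can be located more finely than the optical resolution, so a 1 µm difference is measurable. The Mann–Whitney tests compare cells within each experiment, and the evidence for reproducibility is that all three experiments agree. We will show the three pairs of medians alongside the per-cell distributions.

The wording needs to stay close to what was measured. This distance has no direction, and it is not the average distance of clusters from the nucleus: a symmetric move toward the cell edge would leave it almost unchanged. It can rise because receptors gather on one side, because they move vertically, because the nucleus moves, or because the signal becomes concentrated in fewer clusters whose positions average out less well.

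We will therefore report an increased receptor–nucleus offset. To describe how it arises, we will use the same stacks to separate lateral and axial components, locate both centroids relative to the circle's center, and compare each cell with its own clusters placed at randomized angles.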